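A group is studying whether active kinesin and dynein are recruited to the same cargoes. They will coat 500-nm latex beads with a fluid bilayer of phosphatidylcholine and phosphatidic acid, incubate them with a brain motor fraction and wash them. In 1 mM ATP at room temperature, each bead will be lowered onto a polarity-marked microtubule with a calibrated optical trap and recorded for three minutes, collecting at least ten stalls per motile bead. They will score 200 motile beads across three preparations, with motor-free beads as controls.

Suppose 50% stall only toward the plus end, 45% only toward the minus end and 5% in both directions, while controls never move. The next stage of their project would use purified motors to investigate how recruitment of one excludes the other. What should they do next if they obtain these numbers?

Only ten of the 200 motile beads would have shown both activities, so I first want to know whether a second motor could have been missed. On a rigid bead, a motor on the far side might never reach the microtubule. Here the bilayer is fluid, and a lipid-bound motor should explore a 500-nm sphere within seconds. That sounds reassuring, but the small amount of experimental data on such beads suggests something the stated facts would not: fluidity does not make one placement a reliable inventory. A bead can give a long series of stalls in one direction, yet reverse about half the time when it is lifted, allowed to rotate and set down again. Why diffusion fails to expose the other motor is not settled. Since this group places each bead only once, its stalls are not independent tests of what the bead carries. More beads or more preparations would reproduce the same undercount, and most of the apparently one-way beads might have both motors.

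I would have them repeat the assay with deliberate reorientation. Once a bead has given several stalls, they should raise it clear of the surface, turn the trap off briefly while keeping it in view, then catch it and return it to the same microtubule. About six placements per bead is reasonable when plus and minus runs are similarly common, and clear stalls in each direction should count as both. Until beads are shown to keep their direction through that test, these numbers give them no exclusion to investigate with purified motors.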